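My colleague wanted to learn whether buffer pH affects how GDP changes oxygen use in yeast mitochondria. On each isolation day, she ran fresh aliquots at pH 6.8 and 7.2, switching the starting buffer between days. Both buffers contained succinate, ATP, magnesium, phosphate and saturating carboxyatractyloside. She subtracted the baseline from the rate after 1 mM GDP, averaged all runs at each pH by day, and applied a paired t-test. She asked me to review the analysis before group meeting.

Her analysis is appropriate, and the earliest run of each day belongs in it.

I considered whether that run needed separate handling. It does when fresh yeast mitochondria are free to phosphorylate the ADP that nucleoside diphosphate kinase generates from ATP and GDP. Respiration can then more than double on the first occasion but rise by only about a quarter in later aliquots. Alternation within a day cannot remove that imbalance, and comparisons have to wait until repeated controls agree.

Both of her buffers contained carboxyatractyloside, which blocks the adenine nucleotide carrier. ADP formed outside the matrix therefore cannot reach ATP synthase, and the stimulation that undergoes the drop is absent from the outset. Under these conditions GDP would, if anything, be expected to slow respiration modestly. Extra settling runs would use up mitochondria without correcting anything.

I told her to keep the daily means and the paired test, with each isolation counting as one replicate. She can present the mean difference between pH values and its confidence interval as planned.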